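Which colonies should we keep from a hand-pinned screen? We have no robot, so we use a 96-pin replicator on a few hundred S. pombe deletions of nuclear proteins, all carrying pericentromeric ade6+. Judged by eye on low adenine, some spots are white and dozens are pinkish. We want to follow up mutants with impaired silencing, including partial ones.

**Best answer:** Stamp the array onto minimal agar without adenine and let growth decide. When a mild control such as sir2Δ outgrows wild type, sort the spots into four classes: strong, intermediate, barely above wild type and wild type. Keep the top two entirely, without requiring paleness or adding a quota of pinks. Colour catches severe defects about as well, but middling growth is roughly fourfold richer in known silencing genes than middling colour. That estimate has limited support, so check where the known genes fall on your own plates.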